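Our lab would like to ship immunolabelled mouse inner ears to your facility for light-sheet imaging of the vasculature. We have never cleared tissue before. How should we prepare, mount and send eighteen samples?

Please send them stained, unmounted and in PBS, and leave the clearing and mounting to us, since cleared samples are brittle and solvents complicate shipping. Agree a date with us and send two pilot ears before committing all eighteen. We'll clear in batches and image each within a week, because longer in dibenzyl ether can give the stria far-red background that obscures its capillaries.

1. Perfuse with PBS and then 4% PFA. Dissect the inner ears, remove the stapes, open the round window and apex, and postfix overnight at 4°C.
2. Decalcify in 10% EDTA, pH 7.4, changed daily, for four to seven days, until rubbery.
3. For pigmented strains, bleach before staining with 5% peroxide in methanol overnight, dehydrating and rehydrating gradually. Check first that your antibodies tolerate methanol.
4. Permeabilise and block for two days, then allow five days in primary and three in secondary, washing for a day after each. Avoid rocking, which can rupture the organ of Corti. CD31 plus podocalyxin with Alexa 647 works well, whereas 488 suffers from autofluorescence. Include a no-primary control.
5. Put each ear in a labelled 2 ml screw-cap tube filled with PBS and 0.02% azide. Wrap in foil and double-bag with absorbent material.
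6. Ship overnight early in the week with cool packs, without freezing.

If they're already stained, just decalcify as needed and pack them. Enclose a list of IDs, groups, fluorophores and regions of interest, and flag any fluorescent proteins, which may need aqueous clearing.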